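Dear student,

How much of a thing does a cell actually need? Platelets whose motor protein, myosin, is mildly inhibited lose much of their pulling strength and still look normally spread on glass. Their shape probably demands very little of the motor.

Yeast can be equally undemanding. When growth depends on splicing a reporter gene's RNA, a strain may form colonies while making almost too little product to see on a blot. In each case, a satisfactory outcome says little about how much lies behind it.

Now consider your plan.

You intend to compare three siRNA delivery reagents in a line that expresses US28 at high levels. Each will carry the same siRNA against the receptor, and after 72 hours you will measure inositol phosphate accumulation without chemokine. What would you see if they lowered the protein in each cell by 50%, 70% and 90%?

You too would be inferring a quantity from an outcome that needs little of it. Receptor takes the place of myosin or spliced product, and accumulation that of shape or growth. All three reagents would look worse than they are, and you might discard two as useless.

Constitutive US28 signaling acts as though there were a large receptor reserve, probably because the pathway saturates. As rough planning figures, expect 90%, 80% and half of the signal to remain. Even a reagent that erases the band may leave plenty. Rank the reagents by receptor protein, using several blot exposures and a dilution series of untreated lysate, and report vanished bands as below that series' detection limit.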